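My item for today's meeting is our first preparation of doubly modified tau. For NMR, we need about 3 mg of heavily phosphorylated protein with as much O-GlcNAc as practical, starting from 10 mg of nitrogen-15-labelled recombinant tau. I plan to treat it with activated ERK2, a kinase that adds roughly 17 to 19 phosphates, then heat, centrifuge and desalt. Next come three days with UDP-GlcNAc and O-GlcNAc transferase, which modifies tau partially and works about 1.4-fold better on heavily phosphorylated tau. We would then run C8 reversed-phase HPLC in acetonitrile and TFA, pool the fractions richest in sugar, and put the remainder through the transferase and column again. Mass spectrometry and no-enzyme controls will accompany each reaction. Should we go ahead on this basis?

Phosphorylating first buys a 1.4-fold better transferase reaction, but glycosylation is still partial, so the final sugar content depends heavily on the column. I should follow what actually reaches it.

Heating does not trouble me, because tau is disordered and known to stay soluble while the kinase precipitates. Desalting removes leftover nucleotides. Acetonitrile and TFA would harm the transferase on recycling, but routine freeze-drying and rebuffering deal with them.

What distinguishes one HPLC fraction from the next, though? Ideally it is only sugar. One or two GlcNAc residues on a protein this large should shift retention slightly, which can be useful when the underlying protein is uniform. After ERK2 it is not. Roughly 17 to 19 phosphates means a mixture of counts and positions, each with its own retention. TFA suppresses some phosphate charge, but does not make those species identical. Their spread could easily match or exceed the sugar shift, so an early fraction might hold extra phosphate as readily as extra sugar.

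Would recycling rescue that? It would add some sugar, but return the same mixture to the same column, with further losses. Mass spectrometry and no-enzyme controls would reveal the overlap only after the labelled protein had been committed. Needing 3 mg from 10 leaves little room for narrow cuts.

If I reverse the order, the column sees tau differing essentially only in glycosylation. I lose the modest rate advantage, which recycling can help recover. The new risk is that sugar obstructs ERK2. It could at shared or neighbouring sites, but tau takes up few sugars, so I expect most phosphorylation to survive. The sugar linkage should also tolerate brief heating near neutral pH.

I cannot be certain that the original separation would fail, but I am fairly confident that reversal is the better bet. We should glycosylate first, enrich on C8, recycle the sugar-poor fractions, and phosphorylate the enriched pool last, confirming by mass spectrometry on a small aliquot that ERK2 still modifies it heavily before committing the rest.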